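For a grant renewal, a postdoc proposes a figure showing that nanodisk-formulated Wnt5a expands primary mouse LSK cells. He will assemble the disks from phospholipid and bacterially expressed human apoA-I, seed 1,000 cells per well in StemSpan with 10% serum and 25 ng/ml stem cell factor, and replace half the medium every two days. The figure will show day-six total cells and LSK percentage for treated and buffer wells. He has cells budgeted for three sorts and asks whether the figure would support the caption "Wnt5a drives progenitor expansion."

The proposed figure would not support that caption, because the treated wells differ from buffer in both protein and carrier. In this culture system, phospholipid/apoA-I disks with nothing loaded into them raise the total cell count and the absolute LSK number. A taller treated bar could reflect the carrier, Wnt5a or both.

The essential revision is a third bar for empty disks. He should prepare them at the same time as the Wnt5a disks, from the same lots of lipid and apoA-I. It is sensible to give both preparations at the same disk dose and to bring residual detergent to the same level in every well.

Each of the three sorts should then be split among buffer, empty disks and Wnt5a disks. All groups need identical feeding and the full six days in culture. A next-day signaling panel would be no substitute, since empty disks expand these cells without any measurable increase in β-catenin at 24 hours.

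He should also replace the percentage panel with absolute LSK numbers, obtained by multiplying live cells per well by the fraction in the LSK gate. The percentage can stay flat while the population grows. The axis should read "LSK cells," because these markers alone do not demonstrate more functional stem cells.

Both panels should show the individual sorts and mark two comparisons. Empty disks versus buffer shows whether his carrier preparation is active. Wnt5a disks versus empty disks shows what the protein contributes, and this is the effect size to quote in the application.

If Wnt5a disks consistently surpass empty disks, he can write that Wnt5a adds to progenitor expansion. If they surpass only buffer, he should caption the figure as expansion by the nanodisk preparation and leave out the claim about Wnt5a.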